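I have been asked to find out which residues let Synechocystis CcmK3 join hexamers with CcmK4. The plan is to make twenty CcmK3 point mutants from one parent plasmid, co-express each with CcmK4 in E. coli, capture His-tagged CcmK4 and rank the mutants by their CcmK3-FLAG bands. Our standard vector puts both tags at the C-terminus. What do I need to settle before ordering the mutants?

A hasty ranking could call harmless mutations disruptive, because even the wild-type band would be faint. With both C-termini tagged, this pair yields less bait and less partner, and every mutant would inherit that handicap. Tagging both N-termini weakens the signal too. I will therefore build the parent with His4 on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. I expect an intense band, though below a His-CcmK4/FLAG-tagged CcmK4 control. Once I have recorded bait recovery and partner signal beside that control, I will order the mutants in this parent.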